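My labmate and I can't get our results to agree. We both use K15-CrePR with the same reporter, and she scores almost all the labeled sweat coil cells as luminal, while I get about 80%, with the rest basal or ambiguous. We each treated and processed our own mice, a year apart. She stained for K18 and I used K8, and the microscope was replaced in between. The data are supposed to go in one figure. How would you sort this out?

Start by swapping coded images and rescoring, because the likeliest difference is how you each call borderline cells. If the numbers follow the scorer, agree on one rule and keep ambiguous cells as their own category.

If they follow the images, suspect optical sectioning or staining, although K8 and K18 should mark the same cells. Stain spare tissue from both cohorts together for K8, SMA and DAPI, take confocal stacks at 0.5 to 1 µm steps, and score by nucleus, excluding ducts.

Should convincing labeled myoepithelial cells remain only in your mice, compare induction ages. K15-CrePR tends to mark only luminal cells at postnatal days 5 to 9, but both layers in adults, so you could both be right. That may not hold everywhere, so if your ages differed, check by inducing a few mice at each. Also compare RU486 dose and chase, and check uninduced animals for leak.

For the figure, use the rescored data with one point per mouse, marked by cohort. If the gap survives, show the cohorts separately or run a small shared one.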